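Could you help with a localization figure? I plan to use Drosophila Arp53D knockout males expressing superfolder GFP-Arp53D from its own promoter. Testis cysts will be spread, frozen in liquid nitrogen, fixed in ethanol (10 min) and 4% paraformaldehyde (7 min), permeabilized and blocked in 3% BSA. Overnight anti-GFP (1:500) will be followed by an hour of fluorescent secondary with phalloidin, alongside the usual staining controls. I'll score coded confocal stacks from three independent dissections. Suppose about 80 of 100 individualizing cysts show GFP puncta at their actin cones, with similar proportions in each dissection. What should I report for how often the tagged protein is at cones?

The signal marks wherever fluorescent secondary antibody remains after washing, plus any light leaking into that channel. Actin cones are dense and stain brightly with phalloidin, so antibody sticking or bleed-through could make them appear positive even if no tagged protein were there. However, bleed-through would reproduce the whole cone shape rather than distinct puncta, and sticking strong enough to mark four cysts in five would also appear in identically stained testes lacking GFP. Provided the usual no-GFP, secondary-only and single-label controls are clean, neither explains the result.

Freezing and ethanol fixation could also move or precipitate real GFP-Arp53D, which those controls would not reveal. If the protein were actually diffuse, precipitation should give granules throughout the cytoplasm. Producing this result would require selective accumulation at cones in most cysts in all three dissections, which is unlikely when freezing and fixation rapidly immobilize the material. Fixation could more plausibly sharpen an existing enrichment into puncta, affecting its texture but not its location.

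The negative fifth could reflect cone stage, weak signal or limited antibody access. Spreading, permeabilization and overnight staining make a large access problem unlikely, although an unstained cyst does not prove that the protein is absent.

The figure should report the observed frequency: "sfGFP-Arp53D puncta were detected at actin cones by anti-GFP staining in about 80% of individualizing cysts (80 of 100, three independent dissections)." The legend should give the counts for each dissection, the criterion for a positive cyst, and the fact that the protein was expressed from its own promoter in the knockout background. The percentage refers to cysts, rather than individual cones, and needs no correction.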